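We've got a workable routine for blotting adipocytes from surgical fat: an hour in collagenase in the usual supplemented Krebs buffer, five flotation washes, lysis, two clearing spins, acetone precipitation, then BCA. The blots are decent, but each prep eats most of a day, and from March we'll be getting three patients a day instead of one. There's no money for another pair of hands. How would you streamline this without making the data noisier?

I'd stop each day at washed, frozen cells and do the rest in batches. Remove the buffer from under the floated layer, snap-freeze aliquots of about 300 µl, and store at -80°C. You can then extract a dozen together, with patient groups mixed across batches.

Next, try dropping the acetone precipitation, since redissolving pellets costs time and adds variability. Lyse in roughly one volume of buffer to keep the protein concentrated, and keep both clearing spins at 4°C, collecting from beneath the fat cake with a gel-loading tip. Residual lipid inflates BCA readings, so include 2% SDS in samples and standards. If lanes smear, go back to precipitating, but leave the whole batch overnight at -20°C.

Your Krebs presumably contains BSA, which can persist through repeated washes and counts as sample protein. For cells that are only going to be lysed, leave it out of both digestion and washes, and cut to three washes, removing the infranatant thoroughly. Yield may well be unaffected, but check, since BSA is there to protect the cells.

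Before March, split three or four specimens between the old and new methods, in duplicate. Compare cell yield, target signal, duplicate agreement and the 66 kDa albumin band on a total protein stain. Preweighed collagenase from one lot will also help you start each specimen as it arrives.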